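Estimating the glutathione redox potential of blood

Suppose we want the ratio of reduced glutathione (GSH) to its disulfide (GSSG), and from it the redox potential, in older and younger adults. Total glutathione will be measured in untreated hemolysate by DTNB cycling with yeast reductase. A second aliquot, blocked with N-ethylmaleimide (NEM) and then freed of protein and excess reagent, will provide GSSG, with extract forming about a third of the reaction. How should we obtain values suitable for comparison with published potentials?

The customary preparation removes NEM with dichloromethane and reads both aliquots against standards in buffer. Its weakness is that only the GSSG aliquot is extracted, and this extraction can cost about half the cycling rate. The error therefore does not cancel in the ratio. If GSSG reads twofold low, GSH/GSSG roughly doubles and the potential appears about 9 mV too negative.

Octanol preserves nearly all the rate, whereas chloroform and especially ethyl acetate cost even more than dichloromethane. This ranking applies to neutralized standards, and the losses in acidic blood extracts are not well defined, so multiplying by two is no remedy. Inhibition by dissolved solvent is the probable cause, although leftover NEM or acid remains possible. Octanol works regardless, and the following procedure agrees with HPLC in human blood.

Dilute fresh blood tenfold in hypotonic buffer, and at once treat the GSSG aliquot with about 2 mM NEM for two minutes. Add 5 µL of 60% trichloroacetic acid per 150 µL and centrifuge. Avoid perchloric, sulfosalicylic and metaphosphoric acids, which depress cycling much more. Extract about 150 µL of supernatant three times with 750 µL of octanol, each time shaking for two minutes, spinning for 30 seconds and discarding the upper phase. Without evaporating, combine the aqueous phase with 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Assay it against identically processed standards.

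The total glutathione aliquot needs no NEM, acid or extraction. After correcting for dilution, and expressing the total in GSH equivalents, calculate:

[GSH] = total − 2[GSSG]

E = E°′ + (RT/2F) ln([GSSG]/[GSH]²)

Use molar concentrations and an E°′ appropriate to the pH. Because any GSSG error passes straight into both the ratio and E, base them on octanol-extracted samples and standards.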